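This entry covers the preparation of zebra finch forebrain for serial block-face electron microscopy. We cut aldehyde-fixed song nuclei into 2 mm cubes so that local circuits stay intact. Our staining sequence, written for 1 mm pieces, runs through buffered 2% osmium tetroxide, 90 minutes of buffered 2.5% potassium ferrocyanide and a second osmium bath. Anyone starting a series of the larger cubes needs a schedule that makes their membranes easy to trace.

Ferrocyanide can strip osmium from the outside inward, so a cube's rim may fade before its core is treated. Scaling this bath by thickness squared, as for osmium, ignores that loss.

1. Follow any validated protocol that fits, including later osmium, because its timings belong to the whole sequence. Otherwise, continue below.
2. Split a spare cube to confirm that osmium reached the middle, since incomplete penetration also weakens contrast.
3. Give other spares 1.5, 6, 12, 18 or 24 hours of ferrocyanide at room temperature. The range is wide because labs disagree: some see damage beyond about 12 hours, yet 17–22 hours plus further osmium can stain 2 mm brain well.
4. Finish all cubes identically, so that differences reflect this bath.
5. Compare rim and core by electron microscopy, because they fail differently. Faint central membranes suggest too little time. Pale rims, pale vessel surroundings or crumbling suggest too much.
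6. Adopt the shortest duration that serves both, since very long exposure can disintegrate tissue.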